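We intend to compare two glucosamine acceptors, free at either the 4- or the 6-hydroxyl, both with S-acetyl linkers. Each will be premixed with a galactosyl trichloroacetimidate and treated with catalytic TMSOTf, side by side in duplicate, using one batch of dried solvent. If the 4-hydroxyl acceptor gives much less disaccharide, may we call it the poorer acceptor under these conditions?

Uneven moisture is the natural worry, but your parallel runs share their dried solvent.

You do have a potentially reactive bystander present during activation, and such groups can spoil a coupling when the activator has an affinity for them. With thioglycoside donors, premixed thioester acceptors can give almost no product, probably because the sulfur-seeking promoter attacks the linker too. There, you would activate the donor first.

That problem requires a thiophilic promoter, however, and your flask contains none. An imidate is activated at nitrogen by catalytic acid, which makes it a standard way of glycosylating acceptors that contain sulfur. Premix and add the TMSOTf as planned, then compare isolated yields of the characterised products. A large, repeatable shortfall would support calling the 4-hydroxyl compound the poorer acceptor with this donor.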